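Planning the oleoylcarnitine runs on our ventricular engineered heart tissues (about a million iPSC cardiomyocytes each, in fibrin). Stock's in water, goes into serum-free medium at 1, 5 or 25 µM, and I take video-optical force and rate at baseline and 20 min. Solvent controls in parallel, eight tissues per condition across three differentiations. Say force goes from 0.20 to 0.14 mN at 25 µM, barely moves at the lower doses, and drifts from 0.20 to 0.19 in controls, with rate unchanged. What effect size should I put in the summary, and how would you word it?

I'll start with the arithmetic. Treated tissues keep 0.14/0.20, or 70%, of their force, while controls keep 95%. The ratio is 0.74, so the adjusted fall is about 26%, or 0.05 mN by difference in changes. Since rate is unchanged, I needn't worry about a force-frequency effect.

Do the tissues really see 25 µM? Oleoylcarnitine partitions into membranes and binds plastic and any albumin in the medium, so the free concentration could be well below that. This would matter for a potency estimate or a comparison with plasma, but it doesn't alter the measured effect of adding 25 µM. I'd call the concentration nominal.

I also wonder about detergent action, because long-chain acylcarnitines can disturb membranes at this level. For gross injury to explain the result, a sizeable share of cells would have to stop contributing within 20 minutes, and I'd expect some irregular beating or resting contracture alongside it. A steady rate argues modestly against that, and the videos will show any change in resting length. Subtler membrane effects would still be a real action of the compound, so I'd simply leave mechanism and reversibility unclaimed.

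I'd report 26%, with a confidence interval from the tissue-level changes, allowing for differentiation. My wording would be: "Oleoylcarnitine at a nominal 25 µM reduced contractile force by about 26% relative to time-matched solvent controls after 20 minutes in serum-free medium (0.20 to 0.14 mN versus 0.20 to 0.19 mN; eight tissues per condition, three differentiations), without changing beating rate. Little change was seen at 1 or 5 µM."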